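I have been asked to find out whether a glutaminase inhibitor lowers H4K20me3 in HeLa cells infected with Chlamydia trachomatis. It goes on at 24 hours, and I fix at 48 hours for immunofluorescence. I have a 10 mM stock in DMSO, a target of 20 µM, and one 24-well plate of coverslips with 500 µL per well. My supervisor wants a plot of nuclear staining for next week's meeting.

My first thought is to make up the drug in fresh medium, but feeding is a treatment too. A change at 24 hours partly suppresses the hypermethylation I want to measure, perhaps by resupplying iron and α-ketoglutarate to demethylases, although that is unproven. Feeding the DMSO wells would keep the comparison fair. It would also leave less signal to inhibit, and without untouched wells I would never know.

So I will keep the old medium. The addition is well volume × final concentration / (stock concentration − final concentration), or 500 × 20 / (10,000 − 20), about 1.0 µL. I will draw roughly 100 µL from each well, mix in the stock, return it to the same well, and rock the plate. Vehicle wells get DMSO by the same route.

I need four conditions: inhibitor, vehicle, untouched, and fresh medium alone. Infected and mock triplicates of each use all 24 wells. If solubility forces a replacement, I will refresh drug and vehicle alike and still keep the untouched wells. Volume, seeding density, and feeding times must match between repeats.

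For imaging, I will measure single nuclei and mask the inclusions, since DAPI stains them too. Only some infected cells respond, so I will plot both intensities and the percentage above twice the uninfected mean for that condition.

I will first check that untouched infected cells are hypermethylated. Their difference from the fed wells tells me what feeding costs. Their difference from vehicle tells me whether my dosing preserved the signal, which I should verify because this route has not been tested directly against replacement. Then I can compare inhibitor with vehicle.

Finally, I will quantify inclusion fluorescence. Methylation follows bacterial load, so a drug that merely slows growth could lower the mark.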